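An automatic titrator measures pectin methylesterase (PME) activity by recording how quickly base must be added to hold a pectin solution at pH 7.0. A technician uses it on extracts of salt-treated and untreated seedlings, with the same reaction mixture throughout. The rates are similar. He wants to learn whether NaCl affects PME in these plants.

**Do similar rates rule out an effect?**

No. Salt appears to stimulate existing PME, and the shared reaction mixture has replaced the ions that differed between the plants.

**What should he change?**

He should extract with 500 mM KCl, avoiding NaCl, then titrate equal aliquots of each extract with and without 100 mM NaCl in the vessel. Faster base consumption with salt, after subtracting boiled-extract blanks, indicates direct stimulation.

**What would support activation in the plant?**

Treated walls should contain more de-esterified pectin, detectable with the antibody 2F4, and co-treatment with a PME inhibitor should lessen that change.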